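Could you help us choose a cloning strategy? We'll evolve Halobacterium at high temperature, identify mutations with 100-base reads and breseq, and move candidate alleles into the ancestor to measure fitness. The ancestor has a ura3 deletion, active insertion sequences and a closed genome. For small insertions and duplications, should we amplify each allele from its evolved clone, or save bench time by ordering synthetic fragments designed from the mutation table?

The two routes differ in whether you copy the molecule or a description of it. Descriptions built from short reads are least dependable where the genome has acquired more of something it already had. Reads can't bridge a long new copy, and those lying within it are readily absorbed by the existing ones.

Your ancestor's insertion sequences create just this difficulty. Many duplicate their target as they insert, and breseq can list the duplication alone, probably because the element's reads map elsewhere. A fragment designed from "(9 bp)1→2" would add three codons, while the evolved clone might carry a kilobase interruption. If your rebuilt protein still worked, you could dismiss a beneficial knockout as a passenger.

Amplify from the evolved clones, and assume for now that any duplication of about 8–11 bp is a probable element insertion. Place primers in unique flanking DNA, and allow extension for several kilobases, since a short programme could fail on the very alleles you need. Run the ancestor in the next lane. Insertions typically add 0.5–2 kb, occasionally more than 3 kb, and true tandem duplications barely shift the product. Read into both ends of any larger product by Sanger sequencing, to establish the element, its orientation and the repeats, and then clone that entire allele.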